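## A positive ELISA does not show properdin independence

An antibody can still test positive for binding when a partner protein is added, yet show no activity in serum containing that partner. Watch for this whenever you infer cofactor independence from a positive binding result at one cofactor concentration.

It happens with C3 nephritic factors (C3NeFs), autoantibodies that stabilize the complement C3 convertase. Some sera stabilize it only when properdin is blocked, yet most of these stay positive in a convertase-binding ELISA with 2 µg/mL properdin. Reading the ELISA as positive or negative labels these properdin-inhibited samples "properdin-independent". A whole-serum functional assay misses them altogether.

## Why the signal survives

Properdin reduces binding in a dose-dependent way, and 2 µg/mL reduces it only partly. A falling signal alone does not identify the subtype either, because binding of independent antibodies also falls, though less steeply.

One possible reason that inhibited antibodies lose binding more readily is competition for properdin's site. Alternatively, they could be weak or scarce independent antibodies.

## Assign the subtype by function

1. Mix patient serum 1:1 with normal serum.
2. Run the two-step rabbit erythrocyte hemolytic assay with and without the properdin inhibitor Salp20, at 6.25 µg/mL of undiluted serum.
3. Score at 30 and 40 minutes with properdin active, and at 50 and 60 minutes with it blocked, relative to matching pooled normal serum.
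4. Set each condition's cutoff at the healthy donor mean plus three standard deviations. Exclude outliers, because healthy people can carry this activity.

Stabilization only with Salp20 means inhibited, only without it means dependent, and in both conditions means independent.

A workable supporting test is to titrate properdin in the ELISA at zero and 0.5–4 µg/mL. Subtract the C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve. Inhibited samples lose half their binding at roughly 1–4 µg/mL, while independent samples need more. Compare against functionally typed references, since these figures are not validated thresholds.

Purified immunoglobulin from inhibited sera stabilizes the convertase in properdin-depleted serum, but often also tests weakly positive in normal serum. Use it to confirm an antibody cause rather than the subtype.

## Before trusting your own assay

The pattern occurs in C3 glomerulopathy and immune-complex membranoproliferative glomerulonephritis. For other assay formats or antibody–cofactor pairs, do not assume that it is either present or absent. Take a few samples that still bind with the cofactor and test their function with and without it. If any works only without it, stop inferring independence from binding.

If all you have is a positive ELISA at one properdin concentration, report the binding and leave the subtype undetermined.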